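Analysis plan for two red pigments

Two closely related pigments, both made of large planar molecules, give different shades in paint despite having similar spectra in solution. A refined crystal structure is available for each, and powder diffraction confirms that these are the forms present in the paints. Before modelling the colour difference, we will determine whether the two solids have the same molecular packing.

We will declare the pigments isostructural only if two conditions hold. First, XPac, run on equivalent core atoms, must find a shared 3-D arrangement that on inspection contains every molecule, since alternate molecules alone can produce that result. Second, a Mercury packing overlay of 20 to 30 molecules must match completely, with molecular differences allowed and starting tolerances of 20% and 20°. This cluster must visibly extend past one double layer and will be enlarged otherwise. For planar molecules, the default 15 can all match within a double layer that stacks differently in each solid.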